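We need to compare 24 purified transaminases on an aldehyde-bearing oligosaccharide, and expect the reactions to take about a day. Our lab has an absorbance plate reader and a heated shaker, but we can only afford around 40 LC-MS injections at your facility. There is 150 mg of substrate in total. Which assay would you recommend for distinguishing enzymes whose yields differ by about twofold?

I'd use a colorimetric assay with 2-(4-nitrophenyl)ethylamine as donor, then confirm by LC-MS. It is cheap, needs no coupling enzymes and accumulates red product overnight. That product precipitates, so seal with clear adhesive PCR film and incubate upside down to collect it on the adhesive as a transparent, measurable layer. Twofold resolution is realistic but needs checking with your film and substrate.

Start with 200 µL reactions containing 1 mM substrate aldehyde, 10 mM donor, 0.1 mM PLP and 0.5 mg/mL enzyme in 50 mM HEPES, pH 7.5. Run triplicates for 24 hours at 30 °C and 600 rpm, tightly sealed. Include no-enzyme blanks, plus no-acceptor and pyruvate controls for each enzyme. At 1,000 g/mol, 100 wells use only 20 mg of substrate.

Pilot a few enzymes first, reducing the loading if they all plateau. For each reading, turn the plate upright and measure at 440 nm through the same film, averaging several positions per well. Check that 0.1 to 1.0 mM pyruvate standards, reacted to completion the same way, read linearly. After the final reading, quench and freeze a small aliquot for LC-MS.

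Spend about six injections on the pilot and controls, 18 on your top six in triplicate, and eight on middling or weak enzymes, keeping eight spare. Look for the aminated sugar itself, since color only reports donor turnover.

If color tracks product poorly in the pilot, inject one reaction per enzyme instead and use the remaining ten injections to replicate the leaders.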